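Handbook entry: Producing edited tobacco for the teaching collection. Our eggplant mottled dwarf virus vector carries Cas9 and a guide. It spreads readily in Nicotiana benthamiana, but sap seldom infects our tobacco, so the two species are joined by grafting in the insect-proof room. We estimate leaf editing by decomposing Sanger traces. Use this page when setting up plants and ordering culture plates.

Leaf editing tends to be about threefold higher when tobacco is the rootstock, although phloem flow suggests the opposite. Evidence is limited, so check your traces.

1. Graft N. benthamiana onto tobacco, because rootstocks probably become more thoroughly infected.
2. Heal for seven days before inoculating the scion, so the union is established.
3. Culture young, symptomatic tobacco leaves with the highest editing, to improve recovery.
4. Divide the edited plants wanted by half the leaf editing fraction, then add spares, because infected cells apparently regenerate poorly.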